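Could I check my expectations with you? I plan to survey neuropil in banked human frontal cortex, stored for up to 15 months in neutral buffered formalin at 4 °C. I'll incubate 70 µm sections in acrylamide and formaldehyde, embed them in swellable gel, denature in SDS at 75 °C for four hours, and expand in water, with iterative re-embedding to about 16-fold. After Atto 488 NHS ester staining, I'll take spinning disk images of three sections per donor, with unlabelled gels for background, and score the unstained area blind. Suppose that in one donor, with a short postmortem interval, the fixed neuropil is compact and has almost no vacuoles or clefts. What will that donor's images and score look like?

The main thing that could make compact tissue look empty is tearing during swelling. Months in formalin add crosslinks, and if denaturation leaves too many intact, the tissue resists the gel and cracks. Your unlabelled gels would not reveal that. However, the sections are thin, acrylamide ties their proteins into the network throughout, and four hours in hot SDS removes lipids, unfolds proteins and reverses some crosslinking. Swelling should therefore enlarge cells and the spaces between them together. To change the score appreciably, tears would have to occupy several percent of the neuropil across your fields. Incomplete softening is more likely to show as reduced expansion, distortion or occasional sharp-edged cracks cutting across structures, which are recognisably different from rounded vacuoles or swollen processes.

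The other consideration is that NHS ester reports protein, so unstained does not always mean damaged. Vessel lumens, extracted myelin and the protein-poor interiors of some processes will be dim, and 16-fold linear expansion dilutes the protein roughly 4,000-fold. A threshold set too high could count pale cytoplasm as empty. Dense labelling of amines normally gives enough signal at this expansion, though, so with your background gels and consistent exclusion of vessels, I would expect only a modest baseline.

That donor's images should show a continuous, tightly packed meshwork of neurites and glial processes in varying shades, with brighter synaptic densities and mitochondria, fine dark boundaries and few sizeable empty spaces. The unstained-area score should be low, though not zero, and below that of donors with real vacuolation or clefts. I would measure the expansion factor for each specimen and note any obvious cracks, but I would not expect the procedure to make this compact neuropil look degraded.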